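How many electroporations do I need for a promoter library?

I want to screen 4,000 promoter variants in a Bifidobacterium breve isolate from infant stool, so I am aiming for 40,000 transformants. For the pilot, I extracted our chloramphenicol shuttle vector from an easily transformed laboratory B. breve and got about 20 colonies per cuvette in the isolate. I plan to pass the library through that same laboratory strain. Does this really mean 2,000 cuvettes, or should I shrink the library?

Hold off on both, because your pilot measures one DNA source. Strains of B. breve differ in their restriction–modification systems. Your laboratory strain's methylation may leave the isolate's restriction sites exposed, and it probably can also attract enzymes that cut methylated DNA. Such plasmid can transform worse than unmethylated DNA, although how often and how badly is unsettled.

1. If you have a restriction-deficient derivative of this exact isolate with intact methylation, produce the library there and transform the wild type. The gain can be a hundredfold or more.
2. Otherwise, verify the library in a cloning strain, retransform it into dam⁻ dcm⁻ E. coli, and purify it from there. Ordinary cloning strains add their own methylation.
3. Grow the isolate anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill, wash twice in cold 10% glycerol, and concentrate 75-fold.
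4. Keep 100 µL of cells on ice for 15 minutes with 0.5–1.5 µg of unmethylated plasmid or 250 ng of matched plasmid. Pulse for about 5 ms in a 1 mm cuvette, starting at 1.5 kV. These settings may need tuning.
5. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C. Select on 10 µg/mL chloramphenicol, if it suits your isolate, for two to three days.
6. Repeat the pilot with equal amounts from each source, including unmethylated DNA, in triplicate on one cell batch with a no-DNA control. Efficiency is colonies ÷ (µg used × fraction plated). Keep your donor only if it beats unmethylated DNA.
7. Divide 40,000 by the best source's transformants per cuvette to size the job.

If that remains impractical, remove recognition sites from the vector or build a matched donor. For the latter, put early stop codons in the isolate's restriction endonucleases that target your vector, preserving the methyltransferase and specificity genes. No source will rescue an incompatible replicon.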